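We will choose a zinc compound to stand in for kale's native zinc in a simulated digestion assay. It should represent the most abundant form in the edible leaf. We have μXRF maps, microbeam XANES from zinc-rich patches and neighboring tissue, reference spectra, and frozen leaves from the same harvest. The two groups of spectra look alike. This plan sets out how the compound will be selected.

A microbeam yields usable spectra only where enough metal is present, so even our neighboring points may be moderately enriched. Choosing from them could build the whole assay around a minor form, while most dietary zinc sits in unmeasured, dilute tissue.

1. We will record bulk XANES on the matched leaves. They will stay frozen, because grinding fresh tissue can mix zinc with vacuolar acids.
2. We will fit the bulk and patch spectra with one set of standards and one energy calibration, then compare their leading components.
3. We will test whether any mixture of the microbeam spectra reproduces the bulk. Failure would suggest an overlooked pool or a preparation artifact, and we will check the latter with a broad beam on an intact leaf.
4. We will select the compound from the bulk fit, even if every microbeam point favors another. A malate-like result may also represent citrate or hydrated zinc, so in that case we will assay all three.

Without a bulk measurement, we will not describe any compound as representative of kale.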